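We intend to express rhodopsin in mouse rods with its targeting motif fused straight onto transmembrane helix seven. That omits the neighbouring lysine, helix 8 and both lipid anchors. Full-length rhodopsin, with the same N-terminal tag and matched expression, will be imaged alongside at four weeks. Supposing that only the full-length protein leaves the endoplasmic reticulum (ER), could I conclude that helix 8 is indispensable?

Overexpression clogging the ER would be the usual objection, but the control is expressed just as strongly.

What bothers me is assigning to one element the effect of an edit that touches several. Functions lean on shared structure, so damage spreads beyond its target. I remember that prolines put into the herpes protein gB to forbid its final shape also cost it its starting shape, probably because the two share a straight helix.

My unintended casualty would be the seating of helix seven, which probably depends on the lysine. A flush truncation is retained even when its motif is sound, so I would be overstating the need for helix 8.

I'd have to report retention as inconclusive and name the missing lysine, because that residue and the motif together allow partial exit without helix 8. I'll build the bare cut, motif only, lysine only, and both, then measure outer segment fraction and endoglycosidase H resistance. Helix 8 goes back in a separate construct, to be judged against lysine plus motif.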